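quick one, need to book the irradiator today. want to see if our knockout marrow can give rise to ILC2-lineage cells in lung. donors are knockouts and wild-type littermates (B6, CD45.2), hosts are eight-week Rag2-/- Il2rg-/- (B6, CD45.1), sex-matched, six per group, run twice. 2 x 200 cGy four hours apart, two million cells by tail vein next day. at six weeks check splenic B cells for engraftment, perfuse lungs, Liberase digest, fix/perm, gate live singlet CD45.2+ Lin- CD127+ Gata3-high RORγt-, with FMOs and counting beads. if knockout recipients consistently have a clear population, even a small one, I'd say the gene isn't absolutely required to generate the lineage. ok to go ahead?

Since you are asking whether the lineage can arise at all, the result that would mislead you is a false population in knockout recipients. Host cells are an unlikely source, because these hosts essentially lack ILCs and CD45.2 identifies the graft. Their empty lymphoid niches also make the split sublethal dose reasonable, and six weeks should allow detectable lung reconstitution. Poor engraftment would mostly complicate an absent population, which is not the result you propose to interpret.

Donor Th2 cells are the closest mimic, since the marrow can supply T cells that express both CD127 and Gata3, and FMOs would not identify them. However, a standard ILC lineage cocktail excludes T cells, and CD3 staining generally survives Liberase well enough for that purpose. A few stray events are possible, but a clear, consistent Lin-negative, Gata3-high population in unchallenged mice is unlikely to be explained that way. Requiring CD127 and high Gata3 while excluding RORγt also removes most NK cells, ILC1s and ILC3s.

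Whole marrow contains committed ILC2 precursors that could expand in an empty host, and splenic B cells would not tell you whether that had happened. With a constitutive knockout, as I read yours to be, those precursors also developed without the gene, so your conclusion survives. Wild-type host tissue could supply a missing secreted product, which means the result speaks to the requirement within marrow-derived cells. That matches your question about what the marrow can produce. A small population would leave room for defects in number or function, but you are not claiming either is normal.

Book the irradiator and go ahead as planned. I am fairly confident that a clear, reproducible population would show that knockout marrow can generate lung ILC2-lineage cells, with little risk of a false positive.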